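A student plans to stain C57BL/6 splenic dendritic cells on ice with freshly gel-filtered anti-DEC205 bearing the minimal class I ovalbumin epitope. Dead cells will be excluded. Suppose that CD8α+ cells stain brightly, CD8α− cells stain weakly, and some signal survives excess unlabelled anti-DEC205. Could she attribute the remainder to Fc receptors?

Her explanation considers only the carrier in a molecule that also has cargo. Appended material brings its own bulk and chemistry, and can weaken interactions or introduce them. In Toxoplasma, for example, merely tagging a kinase for later destruction can hinder parasite movement, probably because the fluorescent tag is large.

The appended material here is the epitope, and ignoring it would exaggerate Fc binding and prompt the wrong repair.

This peptide itself attaches to both subsets, even on ice, producing exactly the supposed pattern. She should add 15 µM free peptide 15 minutes before staining, and test a similarly loaded isotype conjugate alongside. Losing most isotype staining but only some targeted staining would implicate the peptide. She should then switch to a longer peptide or, better, genetically fused ovalbumin, and check that unlabelled anti-DEC205 removes all staining.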